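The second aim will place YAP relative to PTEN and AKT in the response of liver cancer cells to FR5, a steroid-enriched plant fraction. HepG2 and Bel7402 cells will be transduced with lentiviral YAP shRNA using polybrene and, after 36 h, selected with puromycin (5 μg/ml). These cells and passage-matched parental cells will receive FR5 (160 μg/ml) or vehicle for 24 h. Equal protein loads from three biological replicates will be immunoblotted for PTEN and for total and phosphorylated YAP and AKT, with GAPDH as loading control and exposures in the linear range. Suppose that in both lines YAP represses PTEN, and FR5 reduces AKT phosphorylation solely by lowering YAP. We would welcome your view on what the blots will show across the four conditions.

Under the proposed pathway, lowering YAP raises PTEN and reduces AKT phosphorylation. Parental cells do not control for transduction or selection, which could shift YAP regardless of hairpin sequence. However, an effective hairpin removes roughly 70–90% of its target, whereas nonspecific shifts in recovered cells at similar density should be much smaller. A non-targeting hairpin would strengthen attribution but is unlikely to change the pattern.

Knockdown also leaves some YAP for FR5 to act on. As a rough illustration, if FR5 halves YAP, parental cells fall from 100 to 50 units, while knockdown cells fall from 20 to 10. Most of the available effect is already spent, although a small further response would not imply a second pathway.

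In both lines, vehicle-treated parental cells should show high YAP, low PTEN and strong phospho-AKT. FR5 should lower YAP, raise PTEN and weaken phospho-AKT. Vehicle-treated knockdown cells should already show low YAP, high PTEN and weak phospho-AKT, with little further change after FR5. Total AKT and GAPDH should stay about level. Phospho-YAP should be faint after knockdown, and its ratio to total YAP should rise with FR5 if the fraction acts through phosphorylation-driven degradation.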